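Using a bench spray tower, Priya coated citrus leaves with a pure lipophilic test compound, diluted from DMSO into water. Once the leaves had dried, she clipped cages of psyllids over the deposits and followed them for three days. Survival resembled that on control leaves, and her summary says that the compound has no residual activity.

Her spray lacked surfactant, so this negative is inconclusive. Even fully dissolved material can leave an ineffective residue, probably because it spreads poorly over leaf wax. Before increasing the rate or replacing the carrier, she should put 0.01% Tween-80 in every spray, including the blank, keeping DMSO near 0.1% throughout. A far smaller deposit may then work. Because the supporting evidence is limited, she should spray equal rates with and without Tween-80, each with its own blank, and score intoxication and death daily for three days.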